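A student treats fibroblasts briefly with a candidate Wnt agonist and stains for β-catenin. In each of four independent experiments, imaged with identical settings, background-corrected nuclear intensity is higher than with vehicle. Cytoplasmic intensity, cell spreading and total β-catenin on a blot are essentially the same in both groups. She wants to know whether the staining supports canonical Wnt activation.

**1. When would brighter nuclei be misleading, and does that apply here?**

They mislead when β-catenin builds up across the whole cell. TGFβ can do this in fibroblasts, raising even the dephosphorylated form without turning on Wnt transcription. One then needs the per-cell nuclear:cytoplasmic ratio, which responds to an activator such as APC knockdown but cancels a proportional rise. Her cytoplasmic and total levels are unchanged, so there is no general build-up to cancel.

**2. How should she analyse the images?**

She should compare nuclear intensity as usual. She summarises the corrected nuclear means for each condition in each experiment, then compares agonist with vehicle across the four pairs. Dividing by a steady cytoplasmic value would tell the same story.

**3. What can she conclude?**

The nuclei have selectively gained β-catenin, which supports activation. Agreement between staining and transcription is mixed across labs and cell types, so she should confirm it in her own cultures by measuring AXIN2 expression under matched serum conditions.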